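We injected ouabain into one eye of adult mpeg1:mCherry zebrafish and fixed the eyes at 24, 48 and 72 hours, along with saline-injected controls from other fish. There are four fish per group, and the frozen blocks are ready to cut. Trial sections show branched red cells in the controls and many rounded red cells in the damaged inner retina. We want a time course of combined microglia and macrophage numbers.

A cell appears red only if it is present and contains enough mCherry. The red count therefore equals the true number multiplied by the fraction detectably expressing the reporter. In controls, essentially every leukocyte expresses it. At 24–72 hours many apparent macrophages do not, perhaps because recruits express it slowly or activation lowers it. Red counts thus understate the response, and controls cannot reveal the loss.

It follows that you should **count L-plastin-positive cells whether or not they are red**. Requiring both markers would restore the bias.

1. Cut 5 µm cryosections, saving neighbours. Block for 30 minutes in 20% goat serum, apply titrated rabbit anti-zebrafish L-plastin overnight, then add a far-red secondary for one hour and counterstain with DAPI.
2. In three or four non-adjacent sections per fish, outline the region from the outer nuclear layer's base to the ganglion cell layer's base. Follow the limit of dense DAPI where the latter is destroyed. Include the outer layers for whole-retina counts.
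3. Count each intact nucleus enclosed by L-plastin-positive cytoplasm, excluding engulfed pyknotic nuclei.
4. Because swelling and thinning alter area, report 100 × count / length in µm along the outer nuclear layer's base.
5. At each time, calculate the missed fraction as 1 − (double-positive cells / L-plastin-positive cells). Do not mistake photoreceptor autofluorescence for mCherry, or read reporter status as cell origin.
6. Since L-plastin includes other leukocytes, stain neighbours for Mpx and with H&E at every time. Macrophages have irregular outlines, vacuoles and ingested debris, while neutrophils have Mpx and banded or segmented nuclei.

If neutrophils are rare and macrophage morphology dominates, the count approximates microglia plus macrophages. Otherwise, subtract neutrophil density or report total leukocytes. The evidence is limited to one lesion model, without lineage tracing or lymphocyte markers, so rely on your own checks.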